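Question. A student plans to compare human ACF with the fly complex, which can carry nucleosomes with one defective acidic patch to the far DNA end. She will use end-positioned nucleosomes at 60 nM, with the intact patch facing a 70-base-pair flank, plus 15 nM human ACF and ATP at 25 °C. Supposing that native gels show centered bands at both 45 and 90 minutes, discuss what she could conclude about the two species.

Model answer. Claiming a difference would mean inferring inability from a short observation. Until enough time has elapsed, a low rate gives the same reading as a zero rate. For example, labeling mouse hearts in the first week after an infarct largely misses muscle-cell DNA synthesis, which can peak late in the second.

The potentially late event here is departure from the center. Missing it would lead her to announce that human ACF ignores the asymmetry, when the fly enzyme would look much the same under her conditions. With less fly ACF than nucleosome, the centered intermediate persists, and movement toward the end takes overnight to days, probably through slow equilibration. The human complex may be quicker, so a similar delay is plausible but unproven.

She can conclude only that human ACF moves these nucleosomes as far as the center. To go further, she should sample at 4, 17, 48 and 90 hours and run 150 nM enzyme in parallel, beginning at 15 seconds. Stalled aliquots should receive fresh ATP or enzyme to test for exhaustion. Centering counts as the endpoint only if it persists both over days and with enzyme in excess.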